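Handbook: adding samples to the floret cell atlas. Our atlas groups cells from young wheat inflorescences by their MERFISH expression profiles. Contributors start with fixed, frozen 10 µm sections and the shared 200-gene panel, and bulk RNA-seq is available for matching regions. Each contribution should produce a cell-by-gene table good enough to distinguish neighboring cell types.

1. Mount extra sections, because adhesion and RNA quality vary.
2. Ahead of hybridization, capture 10× DAPI-channel images before and after 3–8 hours of photobleaching in 70% ethanol. Matched settings reveal whether background, which obscures the transcripts needed for clustering, has dropped.
3. Treat hybridized, embedded sections with proteinase K in clearing buffer for one day at 47 °C. Then hold them without enzyme for one to four days at 37 °C until the instrument is free.
4. Never discard or redigest a section just because you can see it. Cell walls probably survive clearing, so demanding transparency could exclude all good atlas material.
5. Reassess autofluorescence on the day of the run, since persistent brightness calls for 3 further hours of bleaching.
6. Verify DAPI and PolyT staining. Lowered background and clearly defined nuclei are your grounds for loading.
7. Validate before clustering, since poor detection blurs cell types. Look for correctly placed markers, roughly 100 transcripts per filtered cell, blanks well below 1%, and a bulk Spearman correlation around 0.6. These guides are provisional and panel-dependent, so check them against your own runs.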